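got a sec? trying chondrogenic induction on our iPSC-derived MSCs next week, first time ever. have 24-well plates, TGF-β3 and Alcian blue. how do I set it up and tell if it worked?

I'd use micromasses, which suit your plates and give the high density chondrogenesis needs. Resuspend healthy, subconfluent cells at 20 million per mL and put a 10 µL drop in the centre of each dry well. Let them attach for two hours in the incubator, with PBS in spare wells to prevent drying, then gently add 0.5 mL medium down the wall.

Use serum-free high-glucose DMEM with 1% ITS+, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 40 µg/mL proline, 1 mM pyruvate and 10 ng/mL TGF-β3, added fresh from frozen aliquots. Feed every two to three days for 21 days. Run at least triplicates with and without TGF-β3 for each readout, which takes 1.2 million cells per set. Include chondrocytes or proven marrow MSCs as a positive control if you can.

Fix in 4% paraformaldehyde for 20 to 30 minutes, rinse in 0.1 M HCl, and stain overnight with 1% Alcian blue in 0.1 M HCl. Wash in the same acid before water, since low pH keeps it selective. Success looks like a compact, glossy mass with clearly more blue matrix between the cells than the controls. Check thin edges or a section at 20× in brightfield and phase contrast, since MSCs can stain blue inside while depositing little matrix. For numbers, photograph first, extract in 6 M guanidine HCl, read at about 620 nm and normalise to DNA from sister wells. That reading includes dye inside cells or trapped in dense clumps, so confirm with collagen II staining or COL2A1 and ACAN qPCR.

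Micromasses often round up and float, and you can simply keep those as pellets. If they won't attach at all, spin 250,000 cells at 300 g for five minutes in 15 mL polypropylene tubes, culture with loose caps and section before staining.

iPSC-derived MSCs often respond weakly to TGF-β3 alone, so if you can borrow BMP-2, include an extra group with 100 ng/mL added. It could save you a three-week repeat.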